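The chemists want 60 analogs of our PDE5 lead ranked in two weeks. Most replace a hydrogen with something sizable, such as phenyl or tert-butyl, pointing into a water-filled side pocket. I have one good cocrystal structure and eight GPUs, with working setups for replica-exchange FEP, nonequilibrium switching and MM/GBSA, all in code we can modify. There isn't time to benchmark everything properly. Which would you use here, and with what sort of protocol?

I'd use replica-exchange FEP with explicit help for water exchange. Bulky groups can trap pocket waters, especially during short switches, while MM/GBSA largely misses the cost of displacing them.

1. Spend two days on preparation, retaining crystal waters and checking the zinc and magnesium sites. Run the lead for 20 to 50 ns to see whether pocket waters exchange.

2. Pilot five analogs, with measured affinities if possible. Start each with the pocket both wet and emptied. Disagreement above about 1 kcal/mol calls for grand canonical or water-swap moves. If those aren't available, equilibrate each analog with clashing waters removed, seed windows from both ends, and flag persistent disagreements.

3. Connect every analog to the lead and add about 20 cross-links. Use 16 to 20 windows of 3 to 5 ns in complex and solvent, growing soft-core sterics before charges. At 200 ns per GPU per day, allow about a week.

4. Use the remaining time to repeat the top 15 and any cycles missing closure by over 1 kcal/mol, trying alternative substituent orientations.

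Nonequilibrium switching is a good substitute if waters exchange readily and pilot work distributions overlap. Keep MM/GBSA for triage if you fall behind. Give the chemists tiers, since differences below 1 kcal/mol are rarely dependable.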